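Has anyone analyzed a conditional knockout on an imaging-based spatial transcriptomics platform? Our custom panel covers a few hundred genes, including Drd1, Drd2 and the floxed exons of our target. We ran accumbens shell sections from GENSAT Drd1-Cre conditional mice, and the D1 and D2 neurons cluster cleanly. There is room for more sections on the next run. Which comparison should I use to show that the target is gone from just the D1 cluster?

Transcript counts identify a cell by what it expresses today, whereas a deletion reflects any Cre it has ever expressed. Clean clusters therefore do not establish a clean knockout. With your driver, the target mRNA can disappear from most shell D2 neurons, making a comparison between clusters misleading. Support for this is limited to one gene, and indirect downregulation has not been excluded, so measure it in your cross.

Fill the next run with Cre-negative, conditional and germline-null sections. The null tells you what absence looks like. In conventional in situ hybridization, calling a cell positive from one spot can pass about a fifth of null cells, and your platform needs its own estimate. Check whether any probes bind retained exons, and use RT-PCR across the deletion to look for truncated RNA.

Classify cells without using the target gene, choose detection thresholds from the two reference genotypes, and apply them blind. Within each cluster, use the positive fractions to calculate (conditional − null) / (Cre-negative − null). You want almost zero for D1 and almost one for D2. If both are low, report loss in both populations and interpret any phenotype accordingly.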